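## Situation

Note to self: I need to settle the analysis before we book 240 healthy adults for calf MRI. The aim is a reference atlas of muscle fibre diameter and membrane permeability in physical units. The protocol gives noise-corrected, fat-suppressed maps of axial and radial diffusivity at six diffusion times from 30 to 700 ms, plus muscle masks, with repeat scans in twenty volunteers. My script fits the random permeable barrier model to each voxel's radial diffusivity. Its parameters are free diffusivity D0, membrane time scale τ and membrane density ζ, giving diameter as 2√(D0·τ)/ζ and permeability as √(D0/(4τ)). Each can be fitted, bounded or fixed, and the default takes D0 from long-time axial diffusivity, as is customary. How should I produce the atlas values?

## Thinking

Your atlas diameter comes from three parameters, so consider what the radial curve can say about each. Its long-time level gives D0/(1+ζ), and its approach to that level constrains τ. Once you fix D0, any error in it passes into both, and the reported diameter can change while the fibres do not.

Noise floor and fat could bend the curve, but your maps already address them. The conversion formulas are consistent with the usual two-dimensional model. That leaves the assumption that long-time axial diffusivity equals the diffusivity water would have across the fibre without membranes.

It need not. Structures along a fibre can lower axial diffusivity at long times, while the myofilament lattice hinders transverse movement more than axial movement. These effects have no reason to cancel. Would a modest mismatch matter? For an illustrative radial plateau of 1.1 square micrometres per millisecond, moving D0 from 1.8 to 2.0 moves ζ from 0.64 to 0.82. An eleven percent change becomes nearly thirty percent in the denominator of your diameter, and τ shifts too, taking permeability with it.

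Your repeat scans would not reveal this, because the same bias would recur. They would probably favour the default, since fixing a parameter reduces scatter. Nor would 240 people average it away.

Freeing everything in each voxel is no cure, since six noisy points constrain three parameters poorly, and tight bounds would just return your assumptions. However, your masks let you exchange spatial detail for precision, and the shortest diffusion times carry information about D0.

I would therefore average radial diffusivity within each person's muscle and fit all three parameters to that curve, with broad physical bounds. Scan the twenty repeat volunteers first, and profile the fit across D0 to see whether it has a clear minimum that recurs between visits. I am confident about the sensitivity, but less sure that your data will pin D0 down. If they do, book the rest. If they do not, this protocol supports only apparent diameters and permeabilities, conditional on a stated D0.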